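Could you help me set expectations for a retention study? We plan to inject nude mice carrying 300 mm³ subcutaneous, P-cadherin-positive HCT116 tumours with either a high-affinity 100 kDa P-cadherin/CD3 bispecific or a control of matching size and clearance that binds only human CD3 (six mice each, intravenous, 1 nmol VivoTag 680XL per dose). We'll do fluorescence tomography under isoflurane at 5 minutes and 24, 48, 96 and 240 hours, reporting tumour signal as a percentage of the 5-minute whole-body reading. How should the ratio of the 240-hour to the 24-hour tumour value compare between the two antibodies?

Your 5-minute reading approximates the injected dye, and it cancels when you divide each mouse's 240-hour value by its 24-hour value. At 24 hours, both antibodies will be in tumour blood and will have leaked into the interstitium, so the control may look fairly bright. Neither has human CD3 to bind in these mice. As blood levels fall, the control drains away, while the bispecific is held by binding and rebinding to P-cadherin.

Some bound antibody will then be internalised and degraded. To erase the difference, its dye would have to leave about as quickly as the control clears. Charged dye catabolites tend to linger in cells, so that is unlikely, although it means late fluorescence can outlast intact drug. Macrophages will trap some dye from both antibodies, giving the control a floor that narrows the gap but should not reverse it.

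The tumours may also grow severalfold over ten days. That dilutes retained dye per unit volume and adds tissue that attenuates light, but it should affect both groups similarly because there are no human T cells to drive killing. Use total reconstructed signal from a region redrawn around the whole tumour each time, and check that tumours starting at 300 mm³ will stay within your size limit.

I would expect a clearly higher 240-to-24-hour ratio for the P-cadherin bispecific. Its signal will probably peak at roughly 48 to 96 hours and decline slowly, whereas the control should fall well below its 24-hour value. The bispecific's ratio need not exceed one, and I would report it as target-dependent retention of label.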